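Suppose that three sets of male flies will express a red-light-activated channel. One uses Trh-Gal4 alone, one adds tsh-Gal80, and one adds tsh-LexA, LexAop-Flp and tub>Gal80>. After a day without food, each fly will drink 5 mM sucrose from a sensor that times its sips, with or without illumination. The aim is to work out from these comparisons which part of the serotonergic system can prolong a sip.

1. Begin with what makes a cell respond to light. In the third set, Gal80 represses Gal4 until Flp excises it. The channel therefore appears in any Trh-Gal4 cell that has lost the cassette, wherever that cell lies.

2. List those cells. The design aims at the ventral nerve cord (VNC), but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons are labeled as well.

3. Write down what is measured. Let D equal sip duration in lit flies minus sip duration in unlit flies. Since light reaches the whole animal, D is the effect of stimulating VNC, SEL and PLP cells together. Under these conditions it is positive.

4. Ask whether the other sets narrow it down. Both the full driver and its brain portion shorten sips, so it is tempting to assign lengthening to the cord. But a population's net effect does not fix the sign for each member. The SEL cells, which sit where sugar-responsive neurons do, could favor feeding, or the cord could act alone. Neither idea has been tested, and both fit all three comparisons.

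5. It follows that the list of cells must come from observation. Image the tagged channel in the brain and cord of several flies of the behavioral genotype. At identical settings, image the full driver to show that brain cells are detectable, and effector-free siblings to show background. This identifies candidates without establishing their function.

6. To shorten the list, a group must be removed. Try blocking the residual brain expression, then confirm its absence and an unchanged cord pattern. Measure D in these flies and the original flip-out side by side, all starved. An undiminished D directs you to the VNC. A smaller or absent D, while the original still responds, directs you to SEL and PLP as well.

7. With only the three planned sets, assign the longer sips to the combined VNC, SEL and PLP population.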